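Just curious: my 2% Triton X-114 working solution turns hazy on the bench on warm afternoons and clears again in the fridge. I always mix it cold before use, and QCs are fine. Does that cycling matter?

No, that cycling is harmless. Triton X-114 has a cloud point of about 23 °C, so a warm afternoon is enough to take it over the threshold. Its water-loving chains become less hydrated, and the micelles gather into tiny droplets that scatter light. Cooling reverses this without changing the surfactant chemically.

The only practical risk is pipetting it while it is partly separated. If it stands warm for long enough, a surfactant-rich layer settles out, leaving the top weaker than 2% and the bottom much stronger. Mixing it cold, as you already do, makes it uniform again, and your QCs bear that out. Gentle inversion is best because foam makes pipetting less accurate. During a long session on a hot day, stand the bottle in cool water or on ice so that the last tube gets the same dose as the first.

Age matters more than the number of cycles, since dilute Triton solutions can slowly form peroxides or support microbial growth. Keep it capped and away from light, and make only what you'll use in a month or so. Replace it sooner if the haze ever persists after chilling and mixing. Otherwise, carry on as you are.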